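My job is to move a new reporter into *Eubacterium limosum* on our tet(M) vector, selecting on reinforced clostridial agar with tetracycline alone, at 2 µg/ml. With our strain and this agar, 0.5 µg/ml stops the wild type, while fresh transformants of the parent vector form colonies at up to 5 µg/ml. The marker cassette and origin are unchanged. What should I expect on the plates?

Everything rests on one antibiotic and one solid medium, an arrangement that can make a good marker look worthless. In this organism ampR appears dead on ampicillin agar, although, for reasons nobody has pinned down, it works with carbenicillin or in broth. Such alternatives need trying before a gene is rejected.

That mistake starts with a first drug that fails to separate the strains, however, and mine already separates them cleanly. My dose is four times what stops the wild type and less than half of what new transformants tolerate, on the very agar I'll use. Screening analogues would add nothing.

Provided that the transformation works, I expect plasmid-bearing colonies and a blank no-DNA plate. I'll pour the plates at 2 µg/ml and proceed.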